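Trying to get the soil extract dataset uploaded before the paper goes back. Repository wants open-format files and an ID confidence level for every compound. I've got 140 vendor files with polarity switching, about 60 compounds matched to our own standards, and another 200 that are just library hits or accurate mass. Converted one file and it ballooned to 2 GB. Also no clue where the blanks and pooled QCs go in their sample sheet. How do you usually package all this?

I'd deposit centroided, compressed mzML files, one sample sheet covering every injection, and one compound table with a confidence column. Your 2 GB file is most likely uncompressed profile data.

1. Convert with ProteoWizard MSConvert, putting vendor peak picking first in the filter list, for all MS levels, and turning on zlib compression. Avoid intensity thresholds, which discard weak features. Check a few known peaks in one converted file before running all 140.
2. Keep both polarities together, since mzML records polarity for each scan. If the repository wants separate positive and negative assays, reference the same file in both, or split with the polarity filter if required.
3. Give blanks and pooled QCs their own rows, with a sample type column distinguishing study samples, pooled QCs, extraction blanks, solvent blanks and standards. Enter "not applicable" for soil properties, and record injection order, batch and exact filename.
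4. Assign Metabolomics Standards Initiative levels unless another scheme is specified. Your 60 are level 1 if they match standards run under the same method on two independent properties, such as retention time and mass or MS/MS. Spectral library matches are level 2, and evidence for a compound class only is level 3. I'd report accurate mass alone as level 4, with any candidate name marked tentative. State the scheme, because Schymanski numbering differs.
5. For each compound, list m/z, retention time, adduct, polarity, supporting evidence, a database identifier where justified, and abundance per sample. Name unresolved isomers together.
6. Add a short methods file covering extraction, LC-MS settings, software versions, blank filtering and normalisation. Include the vendor originals if accepted, as they preserve the profile data.

Create the study record today and run the validator on one sample, one blank and one QC before uploading the rest by FTP or Aspera. Curation can take weeks, so request the accession and reviewer link early, as these are often enough for resubmission.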